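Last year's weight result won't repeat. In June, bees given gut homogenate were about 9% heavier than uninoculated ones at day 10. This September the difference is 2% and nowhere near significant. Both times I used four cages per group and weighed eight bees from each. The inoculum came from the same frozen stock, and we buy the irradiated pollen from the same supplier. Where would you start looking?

I'd start with the cage means, because the two runs may not really disagree. Your replication is four cages per group, and a small true effect, or even none, could give 9% once and 2% the next time. Fit both runs together with cage as a random effect and look at the treatment by run interaction and its confidence interval. If June's analysis treated all 32 bees per group as independent, it probably overstated the certainty.

One reason cages differ is that some workers become forager-like and lighter by day 10, and their share varies widely. Extra ones among June's controls could have inflated the gap. If you froze bees, classify them by cuticular hydrocarbons against hive nurses and foragers, supported by hypopharyngeal gland size. Compare proportions by cage and treatment, then analyse weight with and without adjusting for state.

Next, check colonisation. The stock is a year older and may have lost viability, especially if it has been thawed, or your controls may have picked up bacteria. Run 16S qPCR on any saved guts. Colonised bees should carry roughly a hundred million to a billion bacteria, and controls orders of magnitude fewer. Poor colonisation calls for fresh homogenate, and colonised controls for pulling pupae to emerge in clean boxes.

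Season comes third, since September bees may be shifting towards winter physiology. Heavier controls this time would hint at that, though a different source colony or pollen lot could also contribute.

I'd repeat in June with eight to ten cages per group, splitting three or more colonies across control, frozen and fresh inoculum groups, all on one pollen lot. Record each bee's state, and weigh guts and bodies separately, because gut contents alone could account for 9%.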